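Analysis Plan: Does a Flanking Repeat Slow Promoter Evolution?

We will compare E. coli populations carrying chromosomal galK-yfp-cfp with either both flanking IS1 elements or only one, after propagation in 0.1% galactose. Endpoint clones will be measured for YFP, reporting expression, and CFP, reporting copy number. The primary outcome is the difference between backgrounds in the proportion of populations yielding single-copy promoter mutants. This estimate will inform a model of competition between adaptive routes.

Outcome assignment will use galK dosage and promoter sequence. In the one-IS1 background, amplification is sharply reduced but persists, and some amplified clones retain ancestral CFP. Scoring by fluorescence would inflate the promoter count in that arm and distort the comparison.

In both arms, each candidate population will supply a high-expression colony and an ancestral-looking sibling, grown overnight in evolution medium. Their genomic DNA will undergo promoter sequencing and triplicate qPCR for galK and a reference outside the amplified region. Amplification factors (E) will come from genomic dilution series. Dosage will be the Pfaffl ratio, E_target^ΔCt_target / E_reference^ΔCt_reference, where ΔCt is the single-copy ancestor's value minus the clone's.

Clones will be classed as amplified, promoter-mutant, both or unexplained. Dosage above sibling and ancestor will define amplification regardless of CFP, and any such finding among CFP-unchanged clones will trigger retesting of that class. Unexplained clones will be examined for changes farther upstream or acting in trans.

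The primary comparison and the model will count a population as positive only when its clone combines ancestral dosage with a sequenced promoter mutation.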